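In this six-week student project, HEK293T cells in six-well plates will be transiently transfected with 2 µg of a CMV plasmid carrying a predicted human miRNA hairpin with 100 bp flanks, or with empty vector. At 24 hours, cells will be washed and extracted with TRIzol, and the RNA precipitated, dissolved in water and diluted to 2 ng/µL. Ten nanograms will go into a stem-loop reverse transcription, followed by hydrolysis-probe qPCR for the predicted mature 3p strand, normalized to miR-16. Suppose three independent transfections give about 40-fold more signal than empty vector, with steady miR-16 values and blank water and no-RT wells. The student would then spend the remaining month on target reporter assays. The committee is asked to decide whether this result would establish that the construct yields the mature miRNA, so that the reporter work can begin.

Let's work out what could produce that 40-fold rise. Three transfections and steady miR-16 argue against chance or unequal input, and blank water wells argue against dirty reagents. That leaves whatever distinguishes the samples: mature miRNA, its precursors, and the hairpin plasmid itself. We added 2 µg of that DNA, TRIzol can let some through, and no step digests it.

Do the no-RT wells clear it? They tell us that the signal needs reverse transcriptase. To conclude that it comes from RNA, we must also assume that the enzyme does nothing with DNA, and we haven't tested that. Logic takes us no further. The limited experimental evidence on stem-loop assays indicates that hairpin-encoding plasmid gives a substantial signal even with a hydrolysis probe, and that most of it disappears without reverse transcription. We could get this whole pattern with no mature miRNA.

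So the committee should say no for now. We should split each RNA, treat 5 µg with 4 units of DNase I at 37°C for an hour, inactivate the enzyme, and compare 10 ng with a mock-treated portion. Only enrichment that survives digestion can be credited to RNA. If it does survive, we should confirm a band near 22 nucleotides on a northern blot to exclude unprocessed hairpin, and then start the reporters.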